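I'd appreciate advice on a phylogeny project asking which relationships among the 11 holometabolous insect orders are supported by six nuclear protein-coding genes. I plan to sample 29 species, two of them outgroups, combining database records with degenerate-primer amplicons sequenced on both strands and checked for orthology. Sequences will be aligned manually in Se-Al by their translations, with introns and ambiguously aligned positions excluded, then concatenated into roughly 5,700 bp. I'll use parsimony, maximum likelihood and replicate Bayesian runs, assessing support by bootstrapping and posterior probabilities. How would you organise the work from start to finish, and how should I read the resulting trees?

Let's imagine we finish with a well-supported but wrong tree, despite clean reads, sound orthology and converged runs. What could those checks have missed?

We might suspect the manual alignment, since every method inherits its errors. But we're aligning by translation and removing introns and ambiguous regions. To overturn a strong node, the leftover errors would have to favour the same false grouping repeatedly across conserved genes. That is unlikely, although a few sites could tip an already weak node.

We should also consider correctly aligned sites that change too quickly. Over roughly 300 million years, third positions, about 1,900 of our sites, will be largely saturated and may share compositional biases. That could pull long branches such as Strepsiptera and Diptera together, especially under parsimony. We can handle it within the planned analysis, since about 3,800 slower sites remain without them.

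So we can go ahead. We first spread the 27 ingroup species across all 11 orders, choosing divergent representatives where possible. We then assemble both strands, check identity and orthology with individual gene trees, align, record exclusions and concatenate. After examining composition and saturation by codon position, we select models and analyse first and second positions, with the partitioned full matrix and amino acids as comparisons. We run parsimony and likelihood with bootstraps, confirm that the Bayesian runs converge, and root on the outgroups. We then read each node separately, taking bootstraps of roughly 70–80% or more with posteriors of at least 0.95 as support, provided the grouping survives removal of third positions and doesn't rest on one gene. Posteriors will usually run higher, and a long-branch pairing found only by parsimony deserves little weight. We should expect most orders and major groupings to be recovered, and report any weak or conflicting short branches as unresolved.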